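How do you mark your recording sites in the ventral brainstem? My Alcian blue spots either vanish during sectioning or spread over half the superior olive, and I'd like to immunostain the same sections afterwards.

I'd switch to a small iontophoretic deposit of fixable dextran, which survives sectioning and immunostaining. Fill the pipette with 2 to 5% lysine-fixable 10 kDa tetramethylrhodamine dextran in saline. With a tip of a few micrometres, start at +0.5 to 1 µA, 7 s on and 7 s off, for 2 to 5 minutes. Wait five minutes before withdrawing to limit spread up the track.

Perfuse with 4% paraformaldehyde, postfix for 2 to 4 hours, cryoprotect and cut at 40 µm. Find the spot in wet sections first, then stain those using green and far-red secondaries.

The alternatives depend on your electrode and detection method:

- Biotinylated dextran amine at 5 to 10% is better for permanent DAB sections.
- Neurobiotin at 1 to 2%, delivered juxtacellularly with 1 to 10 nA positive pulses, identifies the recorded cell, though the yield is lower.
- With metal electrodes, make a lesion with 5 to 10 µA for about 10 s. Expect damaged antigens and autofluorescence locally.
- For silicon probes, coat the shank with CM-DiI, which tolerates detergent better than ordinary DiI.

Calibrate spot size with three ejection times in one animal. In experiments, two marks 500 µm apart along the track give you trajectory and shrinkage, and placing both dorsal to the olive keeps the nucleus clean for staining.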